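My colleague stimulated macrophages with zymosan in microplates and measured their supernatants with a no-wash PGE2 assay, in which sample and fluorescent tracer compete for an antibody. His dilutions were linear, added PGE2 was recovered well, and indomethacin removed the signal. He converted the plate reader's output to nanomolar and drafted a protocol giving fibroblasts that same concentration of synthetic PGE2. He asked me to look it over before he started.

The proposed dose may be too high. Like an ELISA, this assay relies on antibody recognition, so it may count other cyclooxygenase products as PGE2. His controls would miss this, since related lipids can dilute in proportion, leave recovery intact and vanish with indomethacin.

He should keep the plate assay for relative prostaglandin output and obtain the dose by liquid chromatography with tandem mass spectrometry. That means snap-freezing paired cell-free aliquots, adding 2 ng of PGE2-d4 per mL to one before lipid extraction, and having a facility separate the extract on C18. Authentic standards must show distinct PGE2 and PGD2 peaks, because both give the same mass transition. A standard curve converts the PGE2/PGE2-d4 area ratio to nanograms. Dividing by the starting volume in mL and multiplying by 2.84 gives nanomolar.

Reports of overreading are inconsistent, and his kit may prove accurate. He can find out by assaying the second aliquots and dividing each reading by its mass spectrometry value. Ratios close to one would justify the kit under these conditions.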